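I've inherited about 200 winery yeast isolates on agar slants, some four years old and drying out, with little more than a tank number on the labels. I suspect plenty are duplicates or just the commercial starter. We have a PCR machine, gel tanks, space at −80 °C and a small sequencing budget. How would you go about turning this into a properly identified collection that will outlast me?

Rescue and freeze everything first, then identify it.

- Streak onto YPD, reviving dry slants with broth for several days at 25 °C. Purify each colony type, using WL agar to spot mixtures.
- Freeze duplicates in 20% glycerol at −80 °C under permanent numbers.
- Group by ITS PCR and HaeIII and HinfI digests, then sequence the 26S D1/D2 region from one or two per group.
- Fingerprint Saccharomyces by interdelta PCR alongside the winery's commercial starters. Rerun apparent matches on one gel, using microsatellites for important ambiguous cases.
- Flag duplicates but keep them, since matching bands don't prove identity.

Keep a shared catalogue with original labels, gel images, sequences and box positions. Store the second set in another building, and deposit the best strains in a public collection.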